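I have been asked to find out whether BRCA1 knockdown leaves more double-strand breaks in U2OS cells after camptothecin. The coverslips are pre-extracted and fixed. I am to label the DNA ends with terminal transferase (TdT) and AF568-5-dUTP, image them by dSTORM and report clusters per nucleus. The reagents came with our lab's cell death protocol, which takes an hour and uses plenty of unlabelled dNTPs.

A count made with that protocol would probably be too low, however crisp the images looked. TdT seems to add natural nucleotides much faster than bulky dye nucleotides, so some ends would get completely dark tails. A dying nucleus has ends to spare, but I need each one to show.

I will therefore put the dye in excess and give it time. Each coverslip gets 100 µL of TdT buffer with 50 µM AF568-5-dUTP, 10 µM total dNTPs and about 4 µL of kit enzyme, for 12 hours at 37 °C in a dark, humid box. Three PBS washes and a 30-minute block come before any antibodies.

The recipe rests on one lab's qualitative optimization, and its detection efficiency is unknown. I will vary time and dNTPs on identically damaged coverslips, looking for a plateau in background-subtracted counts with little signal when TdT is omitted.

Other free 3′ ends can also label, so I need a Ku co-stain. Its overlap with my clusters, divided by the mean from about 20 randomized placements, should rise after neocarzinostatin but not after mild hydroxyurea treatment.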